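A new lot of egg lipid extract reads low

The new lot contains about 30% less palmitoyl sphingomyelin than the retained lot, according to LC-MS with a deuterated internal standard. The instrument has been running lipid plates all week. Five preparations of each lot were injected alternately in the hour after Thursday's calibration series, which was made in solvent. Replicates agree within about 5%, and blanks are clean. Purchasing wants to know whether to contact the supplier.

The likely cause is a real difference between the lots.

Calibration drift can imitate such a difference when one material is injected days after the other and both are read from an old curve. Sphingomyelin is susceptible even with its own labelled standard. These preparations, however, alternated within one hour beside a fresh curve. Whatever the slope did earlier in the week, both lots experienced the same response.

Complete the normal review. Check that Thursday's curve meets the assay's acceptance limits and that both lots fall within its range. Calculate each concentration as (area ratio − intercept)/slope, then verify the sample weights and dilution factors. Report the two means and the confidence interval for their difference. A gap of 30% is far larger than the scatter among these replicates.

If that review passes, accept the result, compare it with the purchase specification and send the findings to the supplier. There is no reason to add curves, apply a drift correction or repeat the injections.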